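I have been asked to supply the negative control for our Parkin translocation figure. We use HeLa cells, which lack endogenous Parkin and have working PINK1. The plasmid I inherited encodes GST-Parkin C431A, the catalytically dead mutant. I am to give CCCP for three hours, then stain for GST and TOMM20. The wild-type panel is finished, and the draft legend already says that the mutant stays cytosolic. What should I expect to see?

I should expect mitochondrial staining, because GST is a dimer. Active Parkin builds its own docking sites by depositing ubiquitin for PINK1 to phosphorylate. C431A cannot, so it recruits poorly with GFP or HA. With GST, each molecule that finds scarce phospho-ubiquitin probably brings a partner, and the pair may also hold on better. That bypasses the feedback and would contradict our legend.

My main job is therefore to reclone C431A with HA or monomeric GFP. I will run wild type and mutant with both the new tag and GST, since wild type moves either way and cannot expose the rescue. I will add GST-Parkin C431A/A320R, which should stay cytosolic because it binds phospho-ubiquitin poorly. For CCCP and vehicle, I will score over 100 cells per condition in each of three experiments. The rescue is known only from overexpression in one cell line, so these controls matter.

I will keep the old plasmid, though. The same multivalency, supplied by Ash-Parkin C431A and an Azami-Green E2, can trap fleeting E2 contacts as visible foci.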